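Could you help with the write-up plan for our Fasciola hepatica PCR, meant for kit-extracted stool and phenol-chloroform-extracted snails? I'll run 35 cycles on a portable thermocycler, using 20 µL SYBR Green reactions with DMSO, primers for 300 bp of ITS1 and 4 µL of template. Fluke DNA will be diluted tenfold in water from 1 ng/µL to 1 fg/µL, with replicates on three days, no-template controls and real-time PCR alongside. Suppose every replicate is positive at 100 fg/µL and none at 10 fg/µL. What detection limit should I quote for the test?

Your standards are diluted in water, whereas the test will be run on stool and snail extracts. At 100 fg/µL, a 4 µL addition supplies 400 fg of fluke DNA. The same volume of snail extract could carry hundreds of nanograms of host DNA, very roughly a million times more. That background can encourage mispriming and raise SYBR Green fluorescence, while stool inhibitors or residual phenol can slow amplification.

Would that be enough to move the limit? It could be, since extract makes up a fifth of your reaction, and near the limit a delay of a few cycles can leave a weak positive undetected at cycle 35. Neither the no-template controls nor real-time PCR on the same water dilutions would reveal this. The loss might be negligible or tenfold or more, and it may differ between sample types.

You can therefore write: "The lowest concentration of purified F. hepatica DNA in water detected in all replicates was 100 fg/µL (400 fg per reaction); none was positive at 10 fg/µL." Don't quote that as the limit for stool or snails.

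To obtain those limits, repeat the series in negative stool and snail extracts prepared by your usual methods, with unspiked extracts and the water series alongside. Run about 20 replicates near each endpoint and report the lowest level detected at least 95% of the time. A limit in eggs per gram would also require spiking eggs before extraction.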